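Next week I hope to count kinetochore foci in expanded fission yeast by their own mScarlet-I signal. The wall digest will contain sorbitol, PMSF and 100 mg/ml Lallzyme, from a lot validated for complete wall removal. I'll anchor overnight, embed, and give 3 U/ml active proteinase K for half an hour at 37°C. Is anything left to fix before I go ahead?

Leftover wall pinching the cells would be most people's concern, but your validated lot covers that.

I'm more interested in your blocking something an enzyme preparation does on the side, when the following step has no slack. Side reactions sometimes get a later task started, so a cleaner procedure can leave that task incomplete.

Even without a wall, a fixed cell resists swelling until enough protein has been cut. Combine PMSF-treated Lallzyme with so little proteinase K, and cells remain compact or stretch unevenly. Adjacent kinetochores would merge, suggesting tighter clustering than really exists.

Take the inhibitor out, because Lallzyme's own weak protease is probably doing part of your homogenization. You can look after mScarlet-I by keeping every solution free of detergent through wall digestion, and by including 0.05% fresh glutathione when you cast the gel. Measure that carefully, as 0.4% stops it setting. Before counting foci, verify that cells and nuclei are both about five times their original width.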